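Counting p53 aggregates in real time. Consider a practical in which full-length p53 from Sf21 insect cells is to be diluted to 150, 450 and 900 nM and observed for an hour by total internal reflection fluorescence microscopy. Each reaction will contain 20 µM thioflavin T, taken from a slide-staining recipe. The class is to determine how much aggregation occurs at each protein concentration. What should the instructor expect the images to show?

The images can be expected to understate aggregation. When this form of p53 assembles in 10 or 20 µM ThT, less aggregation is detected. A staining recipe is designed for material that has already formed, and its success there says nothing about its suitability throughout a reaction. Giving every sample the same dose does not restore the missing counts, and neither does subtracting a blank.

The appropriate concentration for live observation is 1 µM. It makes individual aggregates visible without significantly changing their formation, and it provides enough signal from 100 nM to 1 µM protein. For a 100 µL reaction, include 1 µL of a 100 µM working stock.

Since the exercise varies protein concentration, the instructor should confirm the dose at each level beforehand. Grow a solvent-matched partner without dye for each reaction, and image the dyed samples at one hour. Wash all the coverslips alike, restain at 1 µM and image promptly, looking for clearly visible aggregates in each partner and agreement within each pair. Write the class protocol around 1 µM ThT.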